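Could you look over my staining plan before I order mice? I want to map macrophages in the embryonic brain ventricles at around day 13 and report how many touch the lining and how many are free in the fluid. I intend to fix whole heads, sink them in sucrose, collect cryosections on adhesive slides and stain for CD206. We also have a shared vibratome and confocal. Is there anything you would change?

What catches my eye is that your cells sit on an open surface, held only by their own adhesion. Most are attached in life, but in cryosections they come away and pile up on the slide. You would score too few as touching and mistake displaced ones for free cells. You cannot rely on whole heads or careful washing to prevent this. Staining unprotected floating sections also causes losses, too uneven to correct afterward.

I would do the following instead.

1. Fix the brain, trying 4% paraformaldehyde first, and cast it in agarose with the ventricles still sealed.
2. Use that vibratome to make slices about 500 µm thick.
3. Give every slice its own second embedding by letting drops of agarose fall gently onto it. Take the most care here, because the blade has opened the lumen and each rinse or move beforehand risks losing cells. Begin with 2–3% low-melting agarose at around 37°C.
4. Rest a coverslip on top until the gel is firm, then take it off.
5. Leave the gel on while you stain for CD206 and for ZO-1, which shows the lining. Add Iba1 unless your mice carry a reporter. Test antibody incubations of one to three days, and plot brightness by depth to see where staining is even.
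6. Image those depths by confocal, staying away from both cut surfaces. Report attached cells per area of lining, free cells separately, and any cells in the wall per volume.

Time your matings tightly, as surface density drops steeply between days 12.5 and 13.5.

Expect numbers and positions much nearer the living state, though the approach has not been widely tested and counting by Iba1 needs its own check. Treat empty stretches, clusters or cells on the glass as warnings. If you can, order reporter mice so you can photograph the same fields before and after staining.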